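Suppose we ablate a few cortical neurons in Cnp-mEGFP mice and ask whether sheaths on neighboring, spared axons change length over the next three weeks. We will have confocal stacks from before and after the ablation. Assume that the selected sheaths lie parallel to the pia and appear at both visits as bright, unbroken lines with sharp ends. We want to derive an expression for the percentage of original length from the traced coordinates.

The usual approach is to trace a sheath from end to end and subtract its dark gaps, and its weakness is that undetected membrane gets subtracted too. We can see whether that matters here by writing out the terms.

Let S be the span along the sheath's path. Let G be the total length of truly empty breaks, and D the length of connecting membrane too dim to register. The true length is S − G, whereas the measured length is S − G − D. The shortfall is therefore D, which can matter when a sheath has lost its axon and looks like a row of pieces.

Our sheaths are bright and unbroken at both visits. With no apparent gaps, G + D = 0, and since neither term can be negative, both are zero. The sharp ends define S, which is the sum of the distances between successive points on the trace.

Measured length thus equals S, and more sensitive imaging has no gap to fill. Trace the ordinary confocal stacks and report 100 × S at three weeks / S at baseline.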